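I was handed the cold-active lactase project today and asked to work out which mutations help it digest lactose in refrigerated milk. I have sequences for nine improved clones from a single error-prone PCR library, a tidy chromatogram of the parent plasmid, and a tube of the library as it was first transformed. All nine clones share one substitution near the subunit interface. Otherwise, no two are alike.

Nine out of nine only impresses me if that substitution started out uncommon, and I don't know that. The chromatogram could hide a small subpopulation that swept the library during PCR or cloning. Its offspring would each collect their own errors, giving exactly this pattern with no benefit at all. So I'll plate from that tube, selecting just for the plasmid, and sequence four colonies picked blindly. If the interface change is there too, I'll log it as likely background and turn to the mutations that distinguish the nine.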